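A clump of huntingtin protein, stained with one antibody, can look like a bright ring around an empty hole. A second antibody, aimed elsewhere on the protein, can fill that hole. The protein is there, and the first antibody's site is probably just less available inside.

Protein purifiers meet something similar. A histidine tag should hold a protein on a nickel column, yet fusions with positively charged peptides often run straight through, possibly because the tag is tucked away. A long soak with mild detergent improves capture. In both cases, plentiful protein looks scarce when judged by one small attachment point.

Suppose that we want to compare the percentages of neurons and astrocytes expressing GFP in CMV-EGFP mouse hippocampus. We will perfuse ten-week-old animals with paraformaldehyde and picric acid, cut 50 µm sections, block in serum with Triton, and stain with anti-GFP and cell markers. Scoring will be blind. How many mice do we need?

These counts also depend on one probe reaching its site, here after a treatment that crosslinks proteins. A covered site scores the same as a missing molecule, in every replicate. GFP corresponds to the huntingtin or the tag, and fixation probably supplies the cover. Astrocytes are known to fare badly in this preparation, so more mice would only lend precision to an exaggerated neuronal preference. Don't assume that the Triton in our block will do what the purifier's detergent does, since astrocytes can stay faint despite it.

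Bright neurons cannot vouch for detection in astrocytes, so run a pilot before choosing a number. Before blocking, heat alternate sections in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. Stain them beside unheated neighbours, include transgene-negative tissue in both sets, and image at identical settings. If heating raises the GFP-positive share of astrocytes while negative tissue stays blank, heat throughout, and calculate the sample size from the variation between animals in the heated counts.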